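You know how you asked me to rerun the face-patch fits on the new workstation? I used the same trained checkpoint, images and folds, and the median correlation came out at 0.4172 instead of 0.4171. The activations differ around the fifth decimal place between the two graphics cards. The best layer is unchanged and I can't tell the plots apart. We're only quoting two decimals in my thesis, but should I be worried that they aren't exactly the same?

No, that's a successful replication. Graphics cards add up numbers in slightly different orders, so rounding differences around the fifth decimal place are normal in single precision. A shift of 0.0001 in the median correlation is far smaller than the uncertainty from your sample of images and neurons, and your best layer is unchanged.

Quote 0.42 and carry on, with just a little housekeeping:

- Take the final numbers and figures from one run, and keep its activations so you can refit later.
- Save the card model and library versions alongside the results.
- If you have a script that compares runs, give it a tolerance, such as 0.001 on the correlation.

There's no need to chase an exact match, since even deterministic settings don't guarantee one across different cards.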